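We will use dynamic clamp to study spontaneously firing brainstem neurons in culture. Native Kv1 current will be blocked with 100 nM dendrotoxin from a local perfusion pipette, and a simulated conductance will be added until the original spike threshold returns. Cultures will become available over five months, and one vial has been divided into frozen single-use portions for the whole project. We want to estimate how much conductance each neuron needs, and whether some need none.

The estimate depends on successful block. Dendrotoxin may deteriorate within weeks despite correct preparation and freezing, so a neuron exposed to weak toxin would seem to need little replacement conductance. Neither single-use portions nor a larger sample rules this out.

1. We will log the dissolution date and the stock age for every cell, and replace the single five-month supply with batches used within four weeks. Cells exposed to older, unverified stock will be excluded under a rule fixed now.

2. At the start and end of each batch's use, we will apply it through the same delivery system to a cerebellar slice and look for increased spontaneous inhibitory currents in Purkinje cells. This check takes priority over age, since the four-week figure rests on limited retrospective evidence.

3. In the cultures, we will block fast synaptic transmission, because the toxin also alters release, and measure spontaneous rate without injected current.

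4. We will then restore the control interspike voltage with steady current before each spike comparison. Threshold may fall only 1.5 to 4 mV, which sodium channel inactivation during depolarization could obscure.

5. We will average at least 50 peak-aligned spikes per condition, read threshold at 10 V/s, and find the conductance that restores its control value.

6. We will deliver increasing one-second steps and measure maximum sustained rate over the final 200 ms, since it can decrease while spontaneous rate increases.

7. We will inspect cells individually for opposing changes in interspike voltage and spike width, and plot fitted conductance against stock age. A downward trend will prompt repeats with fresh toxin.

We will report a negligible somatic contribution only where the batch was demonstrably active and confidence intervals exclude meaningful effects. Other null results will be listed as inconclusive, with their stock ages.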